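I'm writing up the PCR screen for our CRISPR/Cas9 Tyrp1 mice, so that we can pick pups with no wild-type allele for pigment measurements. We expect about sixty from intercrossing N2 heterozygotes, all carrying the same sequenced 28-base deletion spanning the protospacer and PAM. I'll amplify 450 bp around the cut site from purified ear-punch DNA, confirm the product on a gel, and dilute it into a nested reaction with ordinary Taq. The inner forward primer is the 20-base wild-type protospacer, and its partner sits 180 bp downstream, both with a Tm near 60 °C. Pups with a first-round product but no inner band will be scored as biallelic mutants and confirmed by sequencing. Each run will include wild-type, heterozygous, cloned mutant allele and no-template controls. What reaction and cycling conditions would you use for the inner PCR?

Your 28-base deletion removes the whole binding site for the inner forward primer, which makes this an easy discrimination. A protospacer primer can mislead in founders, where a small indel may leave enough pairing for extension and mosaicism can mix several alleles. Neither applies to pups inheriting one sequenced deletion from N2 parents, so ordinary Taq at ordinary stringency should do.

Scoring on a missing band could also mislead if a reaction simply failed. However, your first-round gel establishes that there is template, the heterozygous control shows that one wild-type allele is detectable, and sequencing will catch an isolated failed tube. Contamination with wild-type amplicon would cause the opposite error and hide true mutants, but your cloned mutant and no-template controls should reveal any general problem.

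Carried-over outer primers may make a little longer product from either allele, but that will run well above the roughly 180 bp diagnostic band. And because a visible first-round product is already abundant template, the inner reaction needs very little of it and relatively few cycles.

I would use 1 µL of a 1:1,000 dilution of the first-round product in a 25 µL reaction containing standard 1× Taq buffer, 1.5 mM magnesium chloride, 200 µM of each dNTP, 0.2 µM of each inner primer and 0.625 units of Taq. Denature at 95 °C for 2 minutes, then run 20 cycles of 95 °C for 20 seconds, 57 °C for 20 seconds and 72 °C for 20 seconds, finishing with 2 minutes at 72 °C. Run 5 µL on a 2% agarose gel beside a 100 bp ladder.

I expect a strong inner band from wild-type and heterozygous pups and none at that size from homozygous mutants, which should number about fifteen of your sixty. I am confident the screen suits this allele, so go ahead as designed.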